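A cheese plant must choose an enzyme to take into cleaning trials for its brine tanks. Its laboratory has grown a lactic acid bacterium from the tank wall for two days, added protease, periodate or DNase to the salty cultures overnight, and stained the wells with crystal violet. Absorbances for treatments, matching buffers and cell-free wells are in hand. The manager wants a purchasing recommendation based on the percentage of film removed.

Converting absorbance straight into removal could select the wrong enzyme. Blank-corrected absorbance is roughly biomass B times dye bound per unit biomass q. Dividing treatment by buffer control gives

R = (B treated / B control) × (q treated / q control).

Thus 1 − R measures net loss only when q is unchanged. Protease or periodate can push R above one, possibly by loosening cells that remain attached. DNase can lower R despite salt and biofilm age if DNA is the scaffold. Strains differ, so measure B by confocal biovolume before buying.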